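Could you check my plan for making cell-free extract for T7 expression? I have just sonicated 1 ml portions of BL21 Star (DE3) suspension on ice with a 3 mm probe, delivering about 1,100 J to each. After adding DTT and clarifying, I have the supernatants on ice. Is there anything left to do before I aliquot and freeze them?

Yes. Hold them at 37°C for one hour, centrifuge at 12,000 × g for 10 minutes at 4°C, and flash-freeze the new supernatant. This step, called run-off, is usually skipped for your strain, but that shortcut assumes optimal sonication, around 540 J/ml in a setup like yours. You delivered twice that, which costs activity that run-off helps recover. Recovery may be partial and its size is uncertain, so freeze one untreated aliquot for comparison. Next time, aim for 540 J/ml and freeze directly.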